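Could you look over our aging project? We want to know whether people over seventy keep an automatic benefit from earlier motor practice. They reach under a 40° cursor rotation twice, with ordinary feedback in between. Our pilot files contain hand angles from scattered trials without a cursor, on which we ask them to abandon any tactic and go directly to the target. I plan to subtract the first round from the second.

Change the measurement before recruiting. People recall their tactic quickly in round two, and any that survives your instruction will resemble an automatic benefit, even if adaptation has shrunk.

Clamp the cursor 15° off target in both rounds. Explain that its direction is beyond their control, and have them ignore it and reach straight. Close each round with about ten no-feedback cycles, after matching pauses.

Wash out completely between rounds. Because washout feedback itself weakens later adaptation, judge any decline against age-matched newcomers to the clamp who have had equal ordinary-feedback practice.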